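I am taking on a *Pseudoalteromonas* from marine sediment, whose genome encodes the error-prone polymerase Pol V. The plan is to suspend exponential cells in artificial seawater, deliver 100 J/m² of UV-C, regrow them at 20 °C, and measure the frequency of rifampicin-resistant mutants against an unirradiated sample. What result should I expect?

My instinct says a large increase, but that assumes that a forceful setting must give at least as much as a mild one. Many processes have a best intensity, beyond which the treatment undermines its own product. A magnetically driven mill can grind frozen root less finely at full speed than at moderate speed, possibly because its hammer is called back in mid-stroke.

Here the lamp supplies the force, and the product is a living mutant. Heavy irradiation probably destroys cells that would have been counted, and by morning a turbid culture would give no hint of it. I could get a flat result and wrongly write off the polymerase.

This happens in *Pseudomonas*, where even strains with several Pol V operons can be UV-sensitive, and induction missed at 100 J/m² can be strong at 5. Whether it happens in my genus needs testing, so I won't predict a number.

I'll give portions of independent cultures 0, 2, 5, 10, 20 and 100 J/m², holding depth and density constant and counting survivors at once. If my suspicion is right, induction should be greater at a lower dose. If 2 J/m² responds best or still kills heavily, I'll go lower before interpreting anything.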